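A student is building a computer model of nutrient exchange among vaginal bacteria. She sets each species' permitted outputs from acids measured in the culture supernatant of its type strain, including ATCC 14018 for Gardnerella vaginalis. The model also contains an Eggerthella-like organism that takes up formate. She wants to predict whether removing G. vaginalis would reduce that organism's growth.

**Which input could decide the prediction?**

The donor strain could. ATCC 14018 has a premature stop codon in its pyruvate formate-lyase gene and secretes no detectable formate, so the model omits an exchange other Gardnerella could support.

**What should replace it?**

She should use a producer such as UPII 315-A, ranking demonstrated function above type status.

**What must she verify before simulating removal?**

She should confirm intact genes for the enzyme and its activator in that strain, then measure formate in triplicate 48-hour anaerobic cultures, subtracting uninoculated medium.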